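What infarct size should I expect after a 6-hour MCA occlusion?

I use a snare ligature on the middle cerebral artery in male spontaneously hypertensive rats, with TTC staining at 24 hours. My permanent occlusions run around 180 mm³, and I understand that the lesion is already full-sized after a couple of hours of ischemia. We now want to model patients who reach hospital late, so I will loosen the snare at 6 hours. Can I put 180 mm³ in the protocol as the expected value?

Best answer: The pale area you trace at 24 hours reflects both the damage done while the artery was shut and anything that happened once blood returned. Your permanent animals experience only the first, so they cannot set an upper limit.

I would write about 270 mm³, or 1.5 times your permanent value. Loosening at 2 to 4 hours should indeed give around 180, but that only tells you that reflow no longer helps. By 6 hours it can do harm, with no hint at the earlier times. Leakage from injured vessels is a possible, unproven explanation.

Run permanent and 6-hour animals side by side, watch the artery refill, and collect all brains 24 hours after occlusion began. Use Σ(contralateral area − surviving ipsilateral area) × slice thickness, and report swelling separately. If the late group comes out larger, look for extra swelling and undamaged shams before doubting your surgery.

Treat 270 as a forecast to pilot. The evidence is slim, not every lab sees this, and it does not establish long-term tissue loss.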